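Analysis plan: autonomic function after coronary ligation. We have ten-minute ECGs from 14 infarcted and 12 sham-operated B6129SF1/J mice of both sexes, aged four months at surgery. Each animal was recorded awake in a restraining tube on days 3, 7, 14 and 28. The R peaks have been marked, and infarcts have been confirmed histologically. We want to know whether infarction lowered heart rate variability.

The natural first move is to compare SDRR and RMSSD between groups, and we will do exactly that.

That comparison can mislead in restrained C57BL/6 mice, whose variability is already so low that infarction barely reduces it. Our animals, however, are C57BL/6 × 129 F1 hybrids. These typically start three to four times higher, leaving room for a fall of roughly 60–80%. Their drawback, losing about half after infarction, is already behind us. No change of strain is needed.

1. Exclude artefacts and ectopic beats, blind to group.
2. Calculate SDRR as the standard deviation of RR intervals, and RMSSD as the root mean square of successive differences.
3. Fit each log-transformed readout with group, day, their interaction and sex, plus a random intercept for mouse.
4. Report infarct-to-sham ratios with confidence intervals, alongside heart rate and deaths.

Because findings differ between laboratories, we will also check the absolute sham values and will not presume the size of the fall. The group comparison will be interpreted in the ordinary way.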